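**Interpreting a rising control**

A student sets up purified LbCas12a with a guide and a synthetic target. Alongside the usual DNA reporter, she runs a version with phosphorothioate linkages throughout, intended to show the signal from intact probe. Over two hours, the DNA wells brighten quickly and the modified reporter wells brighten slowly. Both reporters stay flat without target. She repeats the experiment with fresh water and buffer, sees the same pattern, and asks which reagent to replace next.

She should replace the control reporter. Activated LbCas12a cleaves strands fully modified with phosphorothioate or 2′-O-methyl, so a target-dependent rise needs no contaminant to explain it. Complete protection calls for locked nucleic acid (LNA) at every nucleotide. Substituting only some positions slows cleavage or changes where it occurs.

Because laboratories have had mixed results, verify the replacement locally. Incubate it with activated enzyme for longer than the assay, requiring fluorescence at its no-target baseline and no fragments on a denaturing gel, while plain DNA is readily cut.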